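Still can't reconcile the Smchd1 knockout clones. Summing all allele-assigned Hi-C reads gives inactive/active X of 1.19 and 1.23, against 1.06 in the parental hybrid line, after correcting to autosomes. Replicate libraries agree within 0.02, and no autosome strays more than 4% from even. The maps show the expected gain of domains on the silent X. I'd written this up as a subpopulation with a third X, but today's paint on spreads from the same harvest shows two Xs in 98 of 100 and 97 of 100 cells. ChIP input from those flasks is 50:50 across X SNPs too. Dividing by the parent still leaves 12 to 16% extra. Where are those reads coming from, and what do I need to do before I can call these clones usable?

The extra reads most likely come from the same two Xs, with the silent one yielding more cis (intrachromosomal) pairs. The mechanism is unsettled, but folding plausibly affects how many are recovered. Smchd1 loss reorganises that very chromosome, and neither the autosomes nor the parent can cancel a change they lack.

The clones are usable on dosage now. A third X would have to be in roughly 12 to 16% of cells, which the paint contradicts, and it would put your input near 53:47. Drop the subpopulation from the write-up and cite those two measurements.

To reconcile the Hi-C, recount using only trans pairs (deduplicated, MAPQ at least 30 at both ends), excluding those joining the two Xs. Assign each end by its own SNPs, since a mate on another chromosome doesn't reveal its allele. Divide inactive/active X by the same parental ratio summed over autosomes. Expect about 1, within the autosomal spread, with the excess reappearing when you repeat this for all cis pairs and those at least 20 kb apart. Trans counts may also respond to compaction or position, so trust the paint and input if some excess remains. This needn't hold up your experiments.

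For comparisons, balance each allele separately, downsample to equal cis counts and use observed over expected. Report the excess as a difference in Hi-C recovery, since totals alone don't demonstrate decompaction.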